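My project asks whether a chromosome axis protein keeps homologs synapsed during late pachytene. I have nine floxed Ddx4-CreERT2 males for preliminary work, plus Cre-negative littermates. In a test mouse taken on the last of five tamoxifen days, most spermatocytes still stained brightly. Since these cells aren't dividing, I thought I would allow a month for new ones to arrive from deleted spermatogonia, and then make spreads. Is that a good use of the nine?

I would divide them among days 0, 2 and 4 after the final injection, three per day, with injected littermates alongside. Bright staining when dosing ends can disappear within a couple of days without any division. If the protein is essential, those cells may soon die and their replacements may never arrive. A month's wait would then give you reassuring spreads from undeleted survivors.

Spread one testis and section the other, because only sections reveal how many cells remain. Use peanut agglutinin, SYCP3 and H1t to count late pachytene cells per staged tubule, and co-stain your protein in every mouse. Count times negative fraction gives your usable yield.

Settle on the first day that combines a negative majority with roughly normal numbers. If both measures are dropping, you have overshot. Proteins differ and the timing evidence is thin, so add later days if numbers hold and staining is still fading.

Early collection also suits your question. If day 0 zygotene cells retain protein and normal RPA2 foci, late pachytene defects on day 2 probably reflect failed maintenance of synapsis.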